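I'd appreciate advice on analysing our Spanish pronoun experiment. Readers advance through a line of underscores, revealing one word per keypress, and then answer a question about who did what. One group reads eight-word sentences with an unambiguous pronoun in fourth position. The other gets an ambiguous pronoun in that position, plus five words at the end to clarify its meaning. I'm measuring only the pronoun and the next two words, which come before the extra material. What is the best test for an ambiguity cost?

First add a comparable five-word ending to the unambiguous items, then rerun with random assignment and compare log times in your region.

Measuring before the addition doesn't protect you. In this display, longer sentences can take around a quarter off reading times for shared words, even with a question on every trial. Your ambiguous group could therefore look faster despite a real cost, and no model can separate ambiguity from length in your present design. The speedup isn't established for endings that affect interpretation, so cross length with ambiguity if you want to check it.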